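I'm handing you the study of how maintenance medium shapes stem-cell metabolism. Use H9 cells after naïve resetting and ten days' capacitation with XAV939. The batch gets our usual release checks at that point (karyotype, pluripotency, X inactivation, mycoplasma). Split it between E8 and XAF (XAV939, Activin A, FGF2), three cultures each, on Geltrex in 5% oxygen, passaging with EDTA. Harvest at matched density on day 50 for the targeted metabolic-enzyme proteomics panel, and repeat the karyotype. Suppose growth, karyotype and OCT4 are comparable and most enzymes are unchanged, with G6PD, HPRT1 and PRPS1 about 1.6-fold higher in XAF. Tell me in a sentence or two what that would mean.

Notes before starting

G6PD feeds the pentose phosphate pathway, PRPS1 turns ribose phosphate into PRPP, and HPRT1 spends PRPP on purine salvage. It would be easy to write that XAF increases nucleotide supply. But growth is comparable, so there is no obvious extra demand, and enzyme abundance doesn't establish flux anyway.

Crowding or differentiation could shift these proteins, though matched harvest density, similar OCT4 and an otherwise quiet panel make either a poor explanation. A culture takeover by an aneuploid clone could give an increase of this size, but the repeat karyotype argues against that. A small, invisible duplication wouldn't cover three widely separated genes.

Their locations do matter, though, because all three are on the X chromosome. H9 is female, naïve resetting reactivates the silent X, and silencing has to be re-established afterwards. Our release check describes the cells before the split, leaving weeks for inactivation to erode or for a minority with two active copies to expand. Either could happen more in one medium. That would yield something between onefold and twofold, with normal chromosome counts and OCT4, so 1.6 fits uncomfortably well. Agreement across three cultures from the same starting batch wouldn't distinguish it from metabolic regulation. It could still be an effect of the medium, but acting through gene dosage.

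I'll run the study as given and save RNA from each day-50 harvest to measure allelic expression at heterozygous X-linked sites, since XIST alone wouldn't tell me which genes are silent. I'll also sort the existing panel by chromosome. If it includes PGK1 or PDHA1 and they rise while autosomal PGD and APRT stay flat, dosage gains support. Monoallelic expression in both arms would bring the metabolic interpretation back.

My reply will be: "All three enzymes are X-linked, so I think this more likely reflects weaker X inactivation in XAF than a specific change in nucleotide metabolism. That remains provisional until we compare allelic expression at day 50, because the release check cannot exclude later reactivation."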